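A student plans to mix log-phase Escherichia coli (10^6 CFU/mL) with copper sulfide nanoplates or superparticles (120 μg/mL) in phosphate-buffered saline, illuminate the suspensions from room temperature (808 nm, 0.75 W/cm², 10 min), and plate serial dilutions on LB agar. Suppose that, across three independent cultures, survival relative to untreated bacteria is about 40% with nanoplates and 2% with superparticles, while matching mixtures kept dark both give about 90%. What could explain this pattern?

Let's start with the dark mixtures. Both leave about 90% of the cells viable, so particle contact and copper release do little without light, including any exposure that continues during dilution and plating. With illumination, we get about a 0.4 log reduction for nanoplates and 1.7 logs for superparticles.

Could the laser be doing the killing itself? Water and E. coli absorb weakly at 808 nm, so we would expect buffer alone to warm by roughly a few degrees. Killing within ten minutes needs temperatures around 50 °C or higher, some 25 to 30 degrees above our starting point. Direct photodamage is also unlikely at this intensity. Besides, both suspensions receive the same light, so the laser alone cannot explain their twentyfold difference in survival. A particle-free illuminated sample should stay near full viability.

Now we add copper sulfide, which absorbs strongly in the near infrared and turns that energy into heat. Bacterial death rises steeply with temperature, so a suspension that runs just a few degrees hotter can have far fewer survivors. Illumination and warming may also promote reactive oxygen formation and copper release, both of which would still be effects of the particles.

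Our best explanation is light-activated killing by the particles, probably mainly photothermal, with superparticles more effective at the same mass concentration because they absorb more light or convert it to heat more efficiently. To see how much heat explains, we can record the temperature curves and reproduce them in particle-free suspensions.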